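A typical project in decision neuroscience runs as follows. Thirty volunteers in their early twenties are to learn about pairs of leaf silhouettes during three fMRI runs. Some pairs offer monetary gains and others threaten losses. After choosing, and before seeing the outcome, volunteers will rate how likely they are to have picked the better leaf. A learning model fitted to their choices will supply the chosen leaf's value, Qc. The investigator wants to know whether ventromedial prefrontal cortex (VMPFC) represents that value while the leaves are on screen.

The answer requires a regression containing both Qc and rated confidence, because the two rise together. In young adults performing such gain and loss tasks, Qc predicts VMPFC activity when entered alone but has no clear average effect once confidence is included. The ratings are the better predictor. Whether this reflects confidence coding, subjective value that ratings capture better, or both is unsettled.

Z-score each variable within participant and run, pooling gain and loss trials to preserve the higher confidence for gains. Inspect their correlation. Let both modulate one option-viewing regressor, with serial orthogonalisation off so that neither receives their shared variance by order of entry. In an independently defined VMPFC mask, fit Qc with and without confidence, holding other regressors fixed. Test the joint coefficients against zero and compare them with a paired t-test.

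If Qc remains significant, report a value signal beyond rated confidence. If it does not and confidence is stronger, report that ratings explain the activity better without excluding value. Otherwise, collect more data or redesign the task.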